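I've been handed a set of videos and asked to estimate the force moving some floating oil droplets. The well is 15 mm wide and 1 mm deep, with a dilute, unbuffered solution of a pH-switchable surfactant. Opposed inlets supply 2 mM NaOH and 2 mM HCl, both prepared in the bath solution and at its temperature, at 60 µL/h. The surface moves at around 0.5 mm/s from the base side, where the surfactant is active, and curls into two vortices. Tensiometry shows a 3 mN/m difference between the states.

My first reading is Marangoni flow. Is there a reason to distrust it? With molar acid and base in a layer this deep, there would be. Such feeds can produce a vortex pair without any surfactant, possibly because they differ in density by tens of kilograms per cubic metre. I would then need surfactant-free runs and separate explanations for circulation and clustering.

These feeds are only 2 mM, though, and otherwise identical to the bath. Their density contrast is about 0.1 kg/m³ at most. Using Δρgh³/(48μL), with depth h, width L and water's viscosity μ, I get around 1 µm/s. Pumping, Q/(hL), gives about the same. Both are hundreds of times too slow. Neutralisation could warm the liquid by only a few hundredths of a degree, and it produces very little salt. I can go ahead with the ordinary analysis without a campaign of density controls.

1. I'll calibrate distance and time from the well diameter and frame rate.

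2. I'll choose a steady stretch of each video and average the surface velocity field over about two minutes, so that the start-up surge doesn't bias it.

3. I'll take the speed U along the central stream, away from the walls and inlet tips, and note its spread between videos.

4. I'll convert it using Δγ = 4μLU/h. With μ = 0.001 Pa·s, L = 0.015 m, U = 0.0005 m/s and h = 0.001 m, that is about 0.03 mN/m. The corresponding surface stress, Δγ/L, is about 2 mPa.

5. I'll compare this with the tensiometry. It lies well below 3 mN/m, which is reasonable, because separately prepared solutions set an upper limit and the flowing surface continually evens out the difference.

I'll report surfactant-driven Marangoni flow toward the acid, and mark the stress as an order-of-magnitude figure from a shallow-layer approximation.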